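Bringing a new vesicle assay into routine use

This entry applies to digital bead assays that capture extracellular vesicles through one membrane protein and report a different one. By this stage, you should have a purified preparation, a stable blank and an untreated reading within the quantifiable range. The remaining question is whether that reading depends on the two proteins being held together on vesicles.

Make the negative control by sonicating for about 20 minutes, and do not substitute Tween-20. At 15%, that detergent can almost triple the reading, probably by generating extra fragments that display both proteins.

1. Prepare identical aliquots with no added detergent, so that sonication is the only difference between them.
2. Reserve one untreated, and sonicate another for the full period. Brief treatment may leave pieces large enough to bind both antibodies.
3. Cool the tube throughout, because heat damages proteins.
4. With an unfamiliar sonicator, collect aliquots at 0, 5, 10, 20 and 30 minutes, since instruments deliver different amounts of energy.
5. Assay equal inputs and a blank. Record (treated − blank)/(untreated − blank) using average enzymes per bead, so that background is not mistaken for surviving signal.
6. Adopt the shortest duration that reaches a plateau near the blank, as longer exposure risks needless damage.
7. Where possible, confirm both antigens with single-protein assays, because epitope loss can imitate successful disruption.

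This procedure has a slim evidence base. Repeat the time course whenever you change markers, vesicle source or sample purity.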